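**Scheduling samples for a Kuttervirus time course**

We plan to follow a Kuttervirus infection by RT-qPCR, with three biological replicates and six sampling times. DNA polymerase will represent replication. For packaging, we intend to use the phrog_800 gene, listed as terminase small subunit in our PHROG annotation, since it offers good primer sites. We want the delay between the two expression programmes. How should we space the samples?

**Best answer**

Your schedule depends on a marker whose meaning comes from a database name. A sequence can belong unmistakably to a family that was named wrongly, and then every replicate faithfully measures the wrong process.

In your case, both markers may report on DNA synthesis. The September 2021 label on phrog_800 is probably incorrect: in Kuttervirus, the gene is remote from the usual terminase pair, lies beside genes such as thymidylate synthase, and encodes a protein matching deoxynucleoside kinase structures. Such an enzyme would be needed before and during replication, so you could underestimate the delay. Its timing is only inferred, though.

Before fixing any times, find the adjacent small and large terminase genes in your genome. Read the neighbours of phrog_800, and search its profile against pdb70 for broad matches above 80% probability and below an E-value of 1e-3. If you find the same three contradictions, relabel it "putative deoxynucleoside kinase", whatever its PHROG score. Design your packaging primers against the small subunit beside the large one, and use a pilot with those primers to place your six samples.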